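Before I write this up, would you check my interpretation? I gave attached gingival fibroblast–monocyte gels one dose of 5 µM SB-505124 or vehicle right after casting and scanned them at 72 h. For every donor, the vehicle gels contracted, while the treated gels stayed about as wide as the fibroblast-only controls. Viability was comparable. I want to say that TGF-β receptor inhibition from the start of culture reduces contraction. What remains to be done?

Go ahead with the standard analysis. A dose at casting misleads when contraction survives it and the pathway is dismissed, as can happen with tofacitinib, which may work only when added a day later. Your treated gels stayed wide, so there is no negative result to question, and your claim needs no delayed arm.

Calculate each gel's lost area as a percentage of its uncontracted area, average the replicates, and compare drug with vehicle using paired donor means. Report the reduction along with the concentration, addition time and viability data.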